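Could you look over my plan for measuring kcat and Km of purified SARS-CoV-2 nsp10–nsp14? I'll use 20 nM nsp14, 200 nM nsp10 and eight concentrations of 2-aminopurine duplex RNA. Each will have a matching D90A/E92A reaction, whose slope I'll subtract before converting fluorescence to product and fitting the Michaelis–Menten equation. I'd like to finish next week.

Change the subtraction. Any real turnover in those reference reactions would be deducted from wild type, lowering kcat and possibly distorting Km. D90A/E92A plus nsp10 does generate a slow 2-aminopurine signal in at least one case. Since other laboratories find it inactive within the limits of FRET and gels, spend your first day on your own stock.

At about 10 µM RNA, compare both complexes with a protein-free sample, 20 nM mutant alone and 200 nM nsp10 alone. Use subunits purified apart, and leave the run going well after wild type is finished, because the mutant signal can lag.

Should either subunit roughly match the mutant complex, clean it up again for suspected RNase. That matters especially for nsp10, which also enters your wild-type reactions. Should only the complex respond, remake the protein using equipment that wild type has never touched. Carryover needs nsp10 too, so don't give the mutant a turnover number before that repeat.

For next week's fit, pair each of the eight RNA concentrations with its own enzyme-free blank and subtract that slope.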